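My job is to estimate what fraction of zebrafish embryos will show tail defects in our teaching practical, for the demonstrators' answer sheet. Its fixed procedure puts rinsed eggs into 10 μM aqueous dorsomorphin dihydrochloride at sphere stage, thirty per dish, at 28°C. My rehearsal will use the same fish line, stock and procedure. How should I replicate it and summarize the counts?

These specimens are dosed through their natural wrapping, and wrappings can blunt a response by limiting what enters. With this salt, embryos in chorions reportedly dorsalize much less, probably for that reason. If I were measuring how much development depends on BMP, I would dechorionate first to avoid an underestimate.

Yet my number only has to predict what the class will see. Their eggs will have chorions just as mine do, so any shielding belongs in the answer. Even a fraction near zero would be a correct forecast, whereas stripped embryos would describe a different practical.

I'll follow the procedure unchanged on several independent clutches, each with its water control. At one day I'll score tails, calculate the affected fraction per clutch, and give the demonstrators the mean and range.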